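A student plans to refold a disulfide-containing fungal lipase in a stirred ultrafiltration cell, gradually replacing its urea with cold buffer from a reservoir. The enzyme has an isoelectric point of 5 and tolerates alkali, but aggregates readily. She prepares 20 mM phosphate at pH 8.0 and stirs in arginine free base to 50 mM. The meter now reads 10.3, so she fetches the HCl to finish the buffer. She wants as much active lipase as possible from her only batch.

1. Why might adding the acid cost her protein?

The rise is normal for arginine free base and may itself discourage aggregation, whichever device removes the urea. Acid would cancel that contribution.

2. What should she do before loading the whole batch?

She should split the buffer, leave half untouched and take half to pH 8. She should then exchange a small aliquot into each, keeping the runs cold and brief.

3. How should she choose between them?

She should assay both supernatants at one pH and pick the greater total activity. Support for the alkaline benefit is thin, and soluble lipase can still be misfolded.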